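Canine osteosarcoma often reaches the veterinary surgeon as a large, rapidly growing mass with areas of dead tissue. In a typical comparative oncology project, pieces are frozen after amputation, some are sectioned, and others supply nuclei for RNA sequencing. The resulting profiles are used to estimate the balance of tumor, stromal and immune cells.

Admit nuclei with up to about 50% mitochondrial counts, and judge them after clustering. Death within the tumor can elevate this fraction, so a conventional 5% threshold may sacrifice much of the malignant compartment. Retain mitochondria-rich clusters when lineage markers or inferred copy number identify them and sections support death in place, for example through cleaved caspase-3 staining. Reject low-complexity clusters of no recognizable lineage. Because the ceiling comes from sparse human evidence, estimate composition both with and without the disputed nuclei.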